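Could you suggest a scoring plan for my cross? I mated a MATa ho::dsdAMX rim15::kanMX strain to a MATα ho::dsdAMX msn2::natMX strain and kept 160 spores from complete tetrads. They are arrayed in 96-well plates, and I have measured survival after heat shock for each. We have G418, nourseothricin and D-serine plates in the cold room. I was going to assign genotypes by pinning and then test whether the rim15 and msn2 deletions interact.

Both of your parents carry dsdAMX at the same locus, so every spore inherits it and none of your comparisons depends on a D-serine call.

That marker needs special care when it segregates and growth on D-serine decides which class a strain joins. Such calls can be wrong much more often than antibiotic calls, even with good controls and normal ratios, and they need molecular confirmation. Your four classes are defined entirely by kanMX and natMX, so go ahead with pinning.

1. Pin from the stocks you phenotyped onto YPD, YPD with G418 and YPD with nourseothricin. Include both parents, each of which should grow on only its own drug. You can leave the D-serine plates in the cold room.
2. Score the plates without looking at the survival values. Restreak and retest anything ambiguous or anything that failed on plain YPD.
3. Check that each resistance segregates 2:2 within tetrads. You should have roughly 40 spores in each class.
4. Make the ordinary PCR spot check of the two antibiotic loci in about 30 strains spanning the classes. A clean result bounds the error rate below roughly 3/30, or 10%, at 95% confidence, so it guards against gross mistakes. Type the whole set only at a locus with confirmed errors.
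5. Record the final genotypes beside the original scores, leaving unresolved ones missing.
6. Fit log survival = b0 + b1R + b2M + b3RM, where R and M are 1 for the rim15 and msn2 deletions and 0 otherwise. Add a batch term if you ran the heat shocks on several days.

Report b3 with its confidence interval. It measures how far the double mutant departs from the survival expected if the two single effects multiply, and your antibiotic plates are a suitable basis for estimating it.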